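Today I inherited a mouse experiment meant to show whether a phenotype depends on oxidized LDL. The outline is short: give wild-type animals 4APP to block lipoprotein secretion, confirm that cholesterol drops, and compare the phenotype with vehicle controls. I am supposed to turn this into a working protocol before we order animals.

These are wild-type mice, so their ability to oxidize LDL is intact. LDL may halve while oxidation per particle nearly doubles, and 0.5 × 2 leaves me with essentially all the original oxidized LDL. Cholesterol would understate exposure about twofold. Support for this is narrow and short-term, so I will pilot it.

My pass mark will be less oxidized LDL per mL, beyond what assay error and differences among controls could explain. I will add EDTA and antioxidants at once, then probe equal plasma volumes with E06 for oxidized phospholipids and with anti-apoB for particles, alongside native and oxidized standards. Their ratio gets reported, but cannot decide success. As a second estimate, I will multiply relative LDL concentration by relative hydroperoxides per unit of protein in gel-filtered LDL.

Should the pilot fail, I will lower oxidation too, using mice without the oxidase Nox2 and giving each genotype its own vehicle group. Finally, any lost phenotype should return with oxidized LDL, but not with an apoB-matched native batch that I have checked for oxidation.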